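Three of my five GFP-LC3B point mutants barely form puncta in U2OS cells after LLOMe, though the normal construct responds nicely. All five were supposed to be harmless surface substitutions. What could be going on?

My best bet is that those three mutants are poorly lipidated. LC3B is small, and much of its surface contacts ATG4, ATG7 or ATG3, so a substitution can leave the fold intact yet block priming or conjugation. Even the LIR docking site is shared with these enzymes. Map your substitutions onto the LC3B structure bound to ATG4B and see whether the three cluster.

Next likeliest is an expression or construct problem. Unstable mutants can leave diffuse free GFP, very high expression hides puncta, and a stray mutation affecting Gly120 prevents conjugation. Sequence the whole plasmids and compare cells of similar, modest brightness. Weaker receptor or membrane binding is also possible, although lost receptor binding alone is less likely, since much of the early LLOMe response is direct LC3 conjugation onto damaged lysosomes.

The quickest test is a GFP blot with and without LLOMe (typically 1 mM for an hour), alongside wild type and G120A. Run a 10% gel long enough to separate the forms around 45 kDa. Weak full-length protein or excess free GFP in untreated cells suggests instability, which calls for a more conservative substitution. Normal abundance without an induced faster band points to failed processing or conjugation. Check endogenous LC3-II on a 15% gel to confirm that each treatment worked.

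If lipidation fails, remake the mutants ending at Gly120, which bypasses ATG4 priming. Rescue implicates priming, while continued failure points to ATG7, ATG3 or membrane engagement, which you could separate with purified proteins. Be aware that unprocessed LC3B can migrate much like the lipidated form, so always compare against the untreated lane.

If lipidation looks normal, extract briefly with 0.05% saponin before fixation to reveal puncta hidden by soluble GFP, and costain for LAMP1. Include Torin 1 plus bafilomycin in the same experiment, because a mutant that responds to that but not to LLOMe could be a useful separation-of-function allele.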